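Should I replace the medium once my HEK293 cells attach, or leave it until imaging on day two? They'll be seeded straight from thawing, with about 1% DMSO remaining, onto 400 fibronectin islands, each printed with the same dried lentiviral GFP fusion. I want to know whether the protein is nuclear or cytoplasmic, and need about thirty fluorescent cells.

Most people would worry about washing cells away, but you need only thirty from 400 islands.

A subtler issue is that you are changing the liquid over something newly stuck down, which can pull it loose and alter what you later find at each position. Slices of porous aerogel implant, for instance, can leave their slides during staining, and the gap resembles resorption. On printed lentiviral arrays, an early rinse can increase contamination between islands, perhaps by moving vector or cells.

To mislead you, that transfer would have to bring in a different construct. Yours are all identical, and a cell shows the same protein whichever island it lands on. Take the first option: let the cells attach, replace the medium with warm complete medium to remove the DMSO, and score localisation on day two.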